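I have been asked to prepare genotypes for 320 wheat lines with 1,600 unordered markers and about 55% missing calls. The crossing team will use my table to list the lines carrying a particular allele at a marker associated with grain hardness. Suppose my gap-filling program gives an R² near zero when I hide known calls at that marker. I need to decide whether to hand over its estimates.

My first inclination is to reject the estimates, and I should consider whether that throws away anything useful. It could if I were predicting a trait from the whole marker set. In cereal panels with heavy missingness, random forest imputation can improve those predictions over mean filling even though it recovers masked calls badly.

But the crossing team wants a list of carriers. Each entry will be a claim about one line's genotype at one marker, and masking measures exactly how well the program supplies that information. An R² near zero would mean that its estimates tell us almost nothing about who has the allele. Even excellent trait predictions from the same matrix would not validate them.

I will therefore run the ordinary check, hiding known calls, imputing them and squaring the correlation between true and imputed values at that marker. If recovery is as poor as supposed, I will reject the estimates, list carriers from observed calls, and send the unresolved lines for direct genotyping.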